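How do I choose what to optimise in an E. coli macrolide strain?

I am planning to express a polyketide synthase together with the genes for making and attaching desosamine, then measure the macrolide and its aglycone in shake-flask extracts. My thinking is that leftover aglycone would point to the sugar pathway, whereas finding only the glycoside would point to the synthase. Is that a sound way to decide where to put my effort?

That rule works only once you know that total output matches a productive strain without the sugar genes. Adding the desosamine operon can leave E. coli making about one thirtieth as many moles of polyketide, with no aglycone detectable. You would see perfect conversion, turn to the synthase, and miss a more than tenfold gain from deleting host pathways that use the same TDP-sugar precursor.

Start by growing your synthase strain in two versions, one with the sugar plasmid and one with its empty vector, under the same selection. Quantify glycoside and aglycone with a standard for each, since their detector responses differ. Check extraction recovery and cell density too. Convert to molar units, add the two compounds, and compare the strains.

- If both barely produce, fix the synthase and repeat. Do likewise if it makes the wrong ring without the sugar genes.
- If the totals are substantial and similar, apply your rule. Complete conversion sends you to the synthase, and leftover aglycone sends you to sugar supply and transfer.
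- If the sugar strain's total is far lower, output has been lost, and the host deletions come first.

For narbomycin in K207-3, the genes to inactivate are rmlC, wecD, wecE, vioA and vioB. This restores molar output to around a third of the aglycone-only level, and it works with the operon on a plasmid or in the chromosome. Don't lower operon copy number to ease expression burden, because that reduces titre.

The reason for the original drop is unknown, and this comparison won't reveal it. The deletions might help by improving sugar supply, though shortage alone would not explain why aglycone fails to build up.

The gain is established for narbomycin in that one lineage in shake flasks, so with another system, run the deletion strain against its parent. Whenever you find a large shortfall, try the deletions however clean the conversion looks, and keep them if absolute glycoside titre goes up.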